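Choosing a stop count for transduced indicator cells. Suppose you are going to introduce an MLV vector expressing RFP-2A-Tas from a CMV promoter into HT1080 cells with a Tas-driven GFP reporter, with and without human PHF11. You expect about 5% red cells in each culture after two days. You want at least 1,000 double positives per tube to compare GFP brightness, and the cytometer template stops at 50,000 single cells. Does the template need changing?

No, the template is sufficient. Double positives become scarce when prototype foamy virus carries a separate RSV-driven marker, where only about a tenth of marked HT1080 cells activate the indicator in two days. In your vector, RFP and Tas are translated from one CMV-driven message. Red cells are therefore making Tas, and most turn green whether or not PHF11 is present.

Work out the yield in the normal way. Multiplying 50,000 cells by 0.05 gives 2,500 red cells. You need just 40% of them to be green to reach 1,000, so a majority clears the target comfortably. The same calculation serves for both cultures.

Set compensation and gates with your regular untransduced and single-color samples, select live single cells, and keep the detector settings constant between tubes. Record the red percentage, the green percentage within that gate, and the median GFP intensity of the double positives. Leave the stop count at 50,000 and run both cultures as planned.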